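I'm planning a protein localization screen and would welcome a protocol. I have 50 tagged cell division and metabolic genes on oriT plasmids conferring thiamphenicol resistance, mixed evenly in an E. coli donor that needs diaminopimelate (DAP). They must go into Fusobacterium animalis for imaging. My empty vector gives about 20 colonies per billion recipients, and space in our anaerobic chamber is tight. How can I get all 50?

Treat your recipients with ethanol before mating. It may cut the culture you need to about a quarter, a saving you should not count on from the customary 42°C shock.

For 95% confidence of complete recovery, aim for 50 × ln(20 × 50), or about 345 independent transconjugants. That takes around 17 billion untreated cells, or perhaps four to five billion treated survivors. Add a margin for uneven representation.

Grow the donor for about nine hours and the recipient anaerobically for six. Spin both at 3,500 × g for five minutes and wash in antibiotic-free medium. Suspend only the recipient in 12% (vol/vol) ethanol for 15 minutes, then wash it again. Combine, pellet and spot on Columbia agar with hemin, menadione and 300 µM DAP. After 18 to 20 anaerobic hours at 37°C, select anaerobically without DAP on 5 µg/mL thiamphenicol, and genotype.

Little is known about how strains vary, so first compare ethanol, heat and no treatment in replicate with your empty vector. Track viability and total colonies, because cell death can improve the ratio without supplying more clones.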